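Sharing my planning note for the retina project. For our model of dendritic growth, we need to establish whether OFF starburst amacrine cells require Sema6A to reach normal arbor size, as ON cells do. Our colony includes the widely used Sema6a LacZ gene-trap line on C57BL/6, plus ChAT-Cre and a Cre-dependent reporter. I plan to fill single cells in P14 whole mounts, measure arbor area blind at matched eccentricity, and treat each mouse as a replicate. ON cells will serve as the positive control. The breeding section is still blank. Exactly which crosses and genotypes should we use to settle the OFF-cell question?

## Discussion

What is the obvious cross? I would intercross gene-trap heterozygotes and compare homozygotes with wild-type littermates. Sema6A is prominent in ON starburst cells, so the natural expectation is smaller ON arbors and normal OFF arbors.

Could OFF cells need Sema6A and still look normal in that cross? Yes. A gene trap diverts splicing but leaves the coding exons in place. Some transcripts may skip the cassette. This trap also makes a fusion retaining much of the extracellular region. I do not know how much activity survives in retina, so I would not assume that there is none.

Would the ON control settle that? It would show that Sema6A fell below what ON cells need. OFF cells might need less. Blinding and matched eccentricity handle measurement bias, but cannot fix an incomplete allele. A trap phenotype would be informative, while a normal result would leave your question open.

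Could I just delete with ChAT-Cre? That would spare Sema6A from other retinal neurons, which OFF cells could sense through PlexinA2. Your question requires removing every source.

I consider residual function a real risk, though unproven, so I would use a germline deletion. Obtain a floxed Sema6a allele whose excision disrupts the coding sequence. Cross it to a germline Cre deleter, then breed out the deleter before introducing the reporter. On C57BL/6, cross deletion heterozygotes homozygous for ChAT-Cre with deletion heterozygotes homozygous for the reporter. Every pup will carry one copy of each labelling allele. Expect a quarter to be null and a quarter wild type. Confirm loss of retinal protein with an antibody against the extracellular domain. Then compare OFF arbors between those null and wild-type littermates at P14, filling ON cells in the same retinas.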